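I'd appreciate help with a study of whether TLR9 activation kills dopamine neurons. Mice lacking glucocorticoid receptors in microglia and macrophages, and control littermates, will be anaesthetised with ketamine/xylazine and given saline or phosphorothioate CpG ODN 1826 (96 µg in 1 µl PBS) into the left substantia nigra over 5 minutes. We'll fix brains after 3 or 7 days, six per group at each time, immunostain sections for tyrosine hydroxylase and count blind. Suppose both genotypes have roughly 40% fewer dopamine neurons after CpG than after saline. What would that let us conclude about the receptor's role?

Your dose is roughly 15 nmol in 1 µl, or 15 mM, about ten thousand times the concentration that activates TLR9 in culture. Even diluted a hundredfold in tissue, phosphorothioate DNA can bind proteins nonspecifically and injure cells, and saline doesn't control for that. Similar losses in both genotypes could mean that microglial glucocorticoid receptors offer little protection, or that chemical toxicity bypasses them.

Titrate the dose down, include a dose-matched non-CpG phosphorothioate oligonucleotide, and test whether the loss disappears in TLR9-deficient mice. As designed, you could conclude that this oligonucleotide reduces tyrosine hydroxylase-positive neuron counts, but neither that TLR9 is responsible nor that glucocorticoid receptors are irrelevant.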